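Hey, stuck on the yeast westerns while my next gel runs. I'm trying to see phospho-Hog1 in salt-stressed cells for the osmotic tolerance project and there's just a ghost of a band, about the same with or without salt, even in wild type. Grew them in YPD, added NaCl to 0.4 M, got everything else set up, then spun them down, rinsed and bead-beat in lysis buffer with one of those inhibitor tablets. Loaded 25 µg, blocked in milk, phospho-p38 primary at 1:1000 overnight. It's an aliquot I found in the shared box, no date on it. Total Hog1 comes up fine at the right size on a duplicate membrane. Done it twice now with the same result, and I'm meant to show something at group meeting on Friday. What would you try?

I'd fix the harvest first, since you're probably losing the phosphorylation before lysis. At 0.4 M NaCl it peaks within about 5 minutes and largely fades by 30, and a salt-free rinse removes the stress and switches it off quickly.

Have everything ready, then salt a mid-log wild-type culture and sample at 0, 2, 5, 10 and 30 minutes. Put about 2 OD units straight into cold TCA, 20% final, without rinsing. Ice for 10 minutes, pellet, bead-beat in 20% TCA and spin down the precipitate. Wash with cold acetone and boil in Laemmli, adding Tris base if it turns yellow. TCA also stops phosphatases, which your tablet may not cover.

My next suspect is that undated aliquot, so borrow some that's worked recently, ideally with a positive lysate. Block and dilute in 5% BSA in TBST, since milk can weaken phospho signals. Run duplicate 0 and 5 minute lanes to compare antibodies. If both show induction, it was your protocol, and if only the borrowed one does, bin yours. A hog1 deletion lane would show whether the ghost is even Hog1.

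Blot by Wednesday and you'll have Thursday to image it alongside total Hog1. As a backup for Friday, a Hog1-GFP strain should show nuclear accumulation within 5 minutes of adding salt.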